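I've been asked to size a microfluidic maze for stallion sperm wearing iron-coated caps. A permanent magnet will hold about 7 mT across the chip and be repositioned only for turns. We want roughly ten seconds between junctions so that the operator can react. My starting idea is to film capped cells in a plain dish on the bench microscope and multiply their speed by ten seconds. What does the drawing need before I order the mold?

It needs a speed measured under the magnet. Capped bull sperm cover their paths about 1.6 times as fast in a static 5–10 mT field, with no detectable shift in beat frequency. Perhaps the field reshapes the beat by holding the head steadier, or perhaps the aligned cap takes a path with less wall drag. If my cells behave similarly and their paths stay equally straight, my ten-second corridor would last about six seconds.

But I have another species, another cap and narrow channels, so I can't count on that number. I'll pencil in 1.6 times field-free path speed and erase it if I see no gain.

First I'll load a straight channel of the intended cross-section with our working medium. I'll follow about ten swimmers with the magnet away, at 7 mT, and away again, the last pass showing whether the cells have simply changed with time. I need both path speed and progress down the channel, since a faster cell may still wander.

I'll make each corridor ten seconds long at the field-on rate of progress.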